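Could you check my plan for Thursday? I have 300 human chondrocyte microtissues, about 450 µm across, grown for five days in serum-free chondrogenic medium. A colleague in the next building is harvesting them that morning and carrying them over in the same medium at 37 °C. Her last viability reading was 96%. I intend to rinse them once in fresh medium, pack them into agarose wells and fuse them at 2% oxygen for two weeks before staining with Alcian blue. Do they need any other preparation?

The surfaces of microtissues become the joints of a construct, so a thin dead layer can leave lasting pale seams despite good overall viability. That risk arises when frozen microtissues are thawed straight into serum-free medium, presumably because the surrounding protein disappears abruptly. It calls for removing DMSO at high protein, then lowering the protein gradually.

Yours arrive live, already in the medium they will fuse in, so they face neither a thaw nor a protein drop. Rinse them once in warm medium, pack the wells and fuse at 2% oxygen as planned.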